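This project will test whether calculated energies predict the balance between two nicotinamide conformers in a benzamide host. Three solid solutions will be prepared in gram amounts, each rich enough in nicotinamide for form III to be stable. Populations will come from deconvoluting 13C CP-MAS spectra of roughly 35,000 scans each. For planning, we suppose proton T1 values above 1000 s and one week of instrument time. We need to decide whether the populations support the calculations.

First, try to shorten T1 by ball-milling a spare portion of each solid, dry, with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. Untreated, each spectrum would take well over a year. This treatment can lower T1 to about 1 s with no change visible by diffraction, allowing a spectrum in about 13 hours.

Because support is limited and milling alone may explain much of the gain, prepare matching copper-free milled portions. Compare powder patterns with untreated material, compare linewidths, and measure T1 with delays long enough to expose a slow fraction. Prefer the copper-free portion if it is fast enough. Reject any portion with altered diffraction, new NMR peaks or inadequate resolution. Acquire the accepted samples at 1.3 times T1 and fit both conformers.

Matching diffraction does not rule out a little amorphous material or modestly shifted populations, which could distort the comparison with theory. We will therefore judge the calculations only after confirming the populations independently, and otherwise report the ratios as provisional values for milled material.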